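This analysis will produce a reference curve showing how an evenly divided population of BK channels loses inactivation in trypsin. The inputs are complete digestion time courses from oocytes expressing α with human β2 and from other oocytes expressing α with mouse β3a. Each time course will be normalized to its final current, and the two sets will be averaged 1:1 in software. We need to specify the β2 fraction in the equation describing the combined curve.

The β2 fraction will be fixed at 0.5. A nominal ratio needs a fitted correction when these cRNAs are coinjected, because β2 then outcompetes β3a within the oocyte. Here the mixture is made arithmetically after normalization, so its weights are exact and no β3a excess is needed. We will estimate τ2 and τ3 from the respective recordings, check that both exponents are near four, and calculate f = 0.5[1 − exp(−t/τ2)]^4 + 0.5[1 − exp(−t/τ3)]^4. Residuals against the averaged data will show whether this description is adequate.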